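Anyone cutting dried plasma from a blood-separation strip would assume that one clean piece is as good as another. Yet the band next to the red cells gives considerably more protein, for reasons still unknown. Let your scissors wander between samples, and you'll discover differences between patients that aren't there.

Now picture decades of plankton sampling from merchant ships. The region warms, but the sampled waters can actually cool, probably because the routes have shifted across a temperature gradient. In both examples, we believe we've repeated a measurement when we've really measured somewhere else.

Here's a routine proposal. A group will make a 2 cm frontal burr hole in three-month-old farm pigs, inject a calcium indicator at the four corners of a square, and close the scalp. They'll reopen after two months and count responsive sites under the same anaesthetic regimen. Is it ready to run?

Ask what holds their sampling position steady. The hole is their pair of scissors, their shipping lane, and it sits in rapidly growing bone. If it moves relative to the brain, hidden corners will be called unresponsive, and the indicator will look worse than it is.

We know that in young Yucatan minipigs, remodeling buries the lateral side of an opening over the rostral gyrus within 1–3.5 months, while the medial side stays in view. In farm pigs, that's grounds for a pilot. I'd replace the square with a medial row, clear of the sagittal sinus and its veins, and measure from mapped vessels to the rim at both surgeries. Those distances should give the direction and size of any shift. And if a site is missing, follow its vessels under the bone, starting at the lateral rim.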